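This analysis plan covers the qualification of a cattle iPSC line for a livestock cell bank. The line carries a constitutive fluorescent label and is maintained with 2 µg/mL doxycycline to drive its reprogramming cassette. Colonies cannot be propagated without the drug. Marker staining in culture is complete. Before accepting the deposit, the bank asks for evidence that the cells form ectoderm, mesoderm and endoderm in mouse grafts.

Most people would first try two weeks of doxycycline for engraftment, followed by a month or more without it for differentiation. However, established grafts may still need the transgenes. Their diameter can halve in a week, so a capable line could fail for lack of tissue.

We will therefore let size trigger withdrawal and keep that phase brief. At least six NOD-SCID mice will each receive 1.5 million cells subcutaneously, with 2 mg/mL doxycycline in their water from injection. Dosing will continue, within humane limits, until each tumor approaches 10 mm, provisionally seven weeks. Harvest will follow seven days on plain water, or come sooner if the diameter halves or drops to 5 mm. An equally sized undosed group will be followed just as long.

A pass requires histology supported by βIII-tubulin, smooth muscle actin and SOX17 in labeled cells. It will show differentiation after transgene-supported growth, without proving complete reprogramming.

The timings come from limited pig evidence, so daily measurements after withdrawal will check how quickly cattle grafts regress.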